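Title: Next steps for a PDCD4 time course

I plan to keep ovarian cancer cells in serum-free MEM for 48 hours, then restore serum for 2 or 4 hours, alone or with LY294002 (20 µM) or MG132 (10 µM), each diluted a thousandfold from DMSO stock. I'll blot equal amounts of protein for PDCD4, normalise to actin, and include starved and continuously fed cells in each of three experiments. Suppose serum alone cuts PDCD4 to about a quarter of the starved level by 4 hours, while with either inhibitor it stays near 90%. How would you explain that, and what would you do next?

I start from the known route for PDCD4 turnover. Serum activates PI3K, Akt and mTOR, S6K1 phosphorylates PDCD4 at Ser67, and the βTrCP ubiquitin ligase sends it to the proteasome. A fall to a quarter in four hours implies a half-life of about two hours or less, which fits that route.

What else differs between my lanes? The inhibitor samples contain 0.1% DMSO, whereas serum alone apparently does not. But the solvent would have to block nearly all the loss to explain this result, which is very unlikely at that concentration. I would simply add it to the serum-only wells in future.

I also wonder whether the normalisation cancels properly, since serum stimulates actin and total protein synthesis. Either would have to rise about fourfold to mimic this drop, and abundant, stable proteins change little in four hours. The inhibitor comparisons also share the same starvation and serum exposure.

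Finally, LY294002 inhibits mTOR as well as PI3K at 20 µM, so I cannot assign its effect to PI3K alone. That limits how precisely I can name the kinase, but leaves the pathway interpretation intact.

I would therefore read the result as serum-triggered proteasomal degradation of PDCD4 that depends on PI3K/mTOR signalling, most likely through S6K1 and βTrCP. Next I would run a cycloheximide chase with and without serum and each inhibitor, and measure PDCD4 mRNA, to confirm that stability is what changes. I would blot for phospho-Akt, phospho-S6K and phospho-Ser67 PDCD4, expecting phosphorylated, ubiquitinated PDCD4 to accumulate with MG132 but not with LY294002. Rapamycin and a selective PI3K inhibitor would refine the pathway, and an S67A mutant or βTrCP knockdown should protect the protein if this explanation is right.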